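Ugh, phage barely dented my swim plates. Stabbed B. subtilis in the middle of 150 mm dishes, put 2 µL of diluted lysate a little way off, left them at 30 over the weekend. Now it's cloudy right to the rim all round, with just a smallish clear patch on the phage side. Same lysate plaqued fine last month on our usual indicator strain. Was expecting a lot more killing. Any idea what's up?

My best bet is that the bacteria outran the phage. B. subtilis can cover a swim plate within a day, and many phages stop making headway once the cells run short of food. A weekend also gives survivors time to fill in any clearing. Next time, put the phage about 1 cm from the stab, try neat, 1:10 and 1:100 lysate alongside a no-phage plate, and photograph from about six hours onward and again the next morning.

The other main suspects are poor infection of your swimming strain, if it differs from the indicator, and a drop in titre. One overnight test separates them: spot a tenfold dilution series on lawns of both strains. Low counts on both mean you need fresh lysate. Good counts only on the indicator point to the host, so switch to a susceptible motile strain or another phage. Good counts on both point back to timing, dose or the swim medium. Match any calcium or magnesium in your plaque agar, since many Bacillus phages need a few millimolar, and run the test at 30 °C too.

If you still get only a small patch, mix some phage into the inoculum. Strong suppression there means killing works and the spot was meeting the cells too late.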